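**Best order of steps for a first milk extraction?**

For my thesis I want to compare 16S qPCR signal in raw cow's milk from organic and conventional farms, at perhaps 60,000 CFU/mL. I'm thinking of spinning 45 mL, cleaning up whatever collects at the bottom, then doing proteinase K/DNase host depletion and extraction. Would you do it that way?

**Best answer:** Add EDTA while it's still whole milk. It breaks up casein micelles by tying up their calcium. With raw cow's milk and your depletion workflow, a big dose up front gives a 16S Ct nearly two cycles lower than the usual quick cleanup of the pellet with a small dose. The price is ten times more EDTA.

For both sets of farms, mix your 45 mL with 3.0 mL of 0.5 M EDTA (pH 8.0) and 2.0 mL TE. Then spin (13,000 × g, 20 minutes, 4 °C), remove the fat and continue with depletion.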